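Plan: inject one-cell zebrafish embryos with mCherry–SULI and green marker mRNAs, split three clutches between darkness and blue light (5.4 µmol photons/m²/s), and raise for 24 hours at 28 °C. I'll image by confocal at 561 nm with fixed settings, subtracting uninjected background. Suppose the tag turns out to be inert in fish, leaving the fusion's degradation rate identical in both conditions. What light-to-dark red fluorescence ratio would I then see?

Let's write the red signal as the balance of translation, chromophore maturation and removal. Splitting each clutch gives us the same average mRNA dose, and we have stipulated equal degradation. For the ratio to move, blue light must affect production, the fluorophore itself or our view of it.

We can take bleaching first. Our 5.4 µmol photons/m²/s is roughly 0.14 mW/cm², or about 12 J/cm² over the day. mCherry absorbs blue light weakly, with a rough cross-section of 10⁻¹⁷ cm². With about 3 × 10¹⁹ photons arriving per square centimetre, each molecule is excited a few hundred times. At a rough bleaching probability of one in 100,000 per excitation, we lose under one per cent. We would need dozens of times more to see a convincing change, and molecules made later get less exposure still. Light-driven changes in maturation should likewise be minor at this dose.

Could the light alter production? Zebrafish cells do respond directly to light by switching on clock and repair genes, but our reporter comes from injected mRNA and has no promoter to induce. We would need a broad change in translation or developmental pace. This light is too weak to cause appreciable stress or direct heating, and with both groups at 28 °C they should develop alike. The green marker would reveal any sizeable general shift.

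At the microscope, both groups get the same 561 nm excitation, pigmentation is only beginning at 24 hours, and subtracting uninjected background removes the small autofluorescence contribution.

We should therefore see a light-to-dark red ratio of about 1, with scatter of perhaps 10–20 per cent, as a rough estimate, mainly from injection differences. The illumination alone would not produce a severalfold difference with an inert tag.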